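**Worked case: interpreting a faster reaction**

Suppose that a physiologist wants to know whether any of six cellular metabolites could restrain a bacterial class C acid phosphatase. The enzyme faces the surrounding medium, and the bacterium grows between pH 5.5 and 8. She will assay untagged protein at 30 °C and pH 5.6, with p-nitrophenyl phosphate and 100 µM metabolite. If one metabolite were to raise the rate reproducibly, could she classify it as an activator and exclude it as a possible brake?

The measurement covers one point in a range, whereas the conclusion covers the whole range. Words such as "activator" sound like properties of a molecule, but describe what it does in particular circumstances, and in others it may do the opposite. Here the assay represents only the acidic end of the bacterium's habitat. Excluding the metabolite could remove the very brake being sought, and put an arrow of the wrong sign in her model of alkaline growth.

She could conclude only that it stimulates at pH 5.6, which suggests an interaction. A nucleotide that speeds a class C enzyme at that pH can inhibit it at pH 8. This reversal is thinly documented and its cause is unresolved, so her metabolite must be tested directly.

All six should be assayed at both pH 5.6 and pH 8, with a dose series across pH for the stimulator. Timed samples are quenched in NaOH, because the product's colour itself varies with pH, and rates are normalised to vehicle at the same pH. Any inhibition should be confirmed in a second buffer. A metabolite that inhibits at either pH remains a candidate brake, with that pH recorded beside it.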